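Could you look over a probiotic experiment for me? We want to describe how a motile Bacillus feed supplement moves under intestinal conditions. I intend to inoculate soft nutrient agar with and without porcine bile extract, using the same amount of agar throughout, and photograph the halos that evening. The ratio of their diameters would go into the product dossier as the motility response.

A quick ratio could credit your probiotic with a motility response it does not have. Bile salts can make soft LB agar less firm, and E. coli halos on such plates can be larger. With your extract, medium and organism, that is something to anticipate and test.

1. Bring sterile plates of both recipes to your incubation temperature. Place identical small beads on them and measure how far they sink in a set time, even if your dose is low.
2. If the depths agree, keep your recipe. If the extract plates yield more, try a series with extra agar and choose the one that behaves like the control. Never choose it by halo diameter, since that cancels the response you want to measure.
3. Inoculate the control, the original extract recipe and any adjusted recipe from the same culture, and report each comparison.
4. Measure growth rates in broth with and without extract. Film those cells for speed and percentage moving, remembering that this leaves out chemotaxis.

Enter the ratio in the dossier as spreading, and call it motility only if step 4 backs that up.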